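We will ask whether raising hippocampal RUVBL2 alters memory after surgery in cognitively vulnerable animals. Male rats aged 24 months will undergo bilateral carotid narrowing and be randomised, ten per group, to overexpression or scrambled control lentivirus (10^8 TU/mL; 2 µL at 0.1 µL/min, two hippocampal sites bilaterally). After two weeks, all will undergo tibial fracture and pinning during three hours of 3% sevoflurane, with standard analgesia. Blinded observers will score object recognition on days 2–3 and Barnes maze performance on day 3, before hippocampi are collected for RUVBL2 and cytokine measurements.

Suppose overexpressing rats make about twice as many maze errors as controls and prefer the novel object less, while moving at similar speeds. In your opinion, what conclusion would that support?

Let's begin with what we actually measure, which is visits to wrong holes and time spent exploring objects. Both depend on movement and motivation as well as memory, and these are old rats with a pinned leg. Could the overexpressing group simply be sorer or more sedated? That would have to double their errors while leaving speed unchanged, which is unlikely. Object preference is also a relative measure, so general slowing would not readily explain it. Carotid narrowing can affect vision, but it precedes randomisation and applies to both groups. We can check total object exploration in the same recordings.

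Next, needle tracks and lentivirus can injure or inflame a hippocampus, particularly an aged, underperfused one. But our controls receive the same injections, volume and titre, followed by the same two weeks of recovery. Each 2 µL delivers about 200,000 transducing units, a modest dose given slowly. To explain the result, the overexpression preparation would have to be substantially more damaging for reasons unrelated to RUVBL2, and nothing here suggests that. If RUVBL2 did nothing, we would expect both groups to carry similar injection and surgical deficits and to score alike. Higher cytokines in the overexpressing rats would not by themselves implicate the vector, since inflammation could be how RUVBL2 acts.

So we have a randomised, vector-controlled comparison in which two tasks with different demands point the same way. Provided the hippocampal measurements confirm overexpression, it supports the conclusion that raising hippocampal RUVBL2 worsens early postoperative spatial and recognition memory in aged male rats with carotid narrowing. Because every rat has the fracture and anaesthetic, we would need unoperated groups to claim that the effect is specific to surgery, and a knockdown experiment to claim that endogenous RUVBL2 drives postoperative decline.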